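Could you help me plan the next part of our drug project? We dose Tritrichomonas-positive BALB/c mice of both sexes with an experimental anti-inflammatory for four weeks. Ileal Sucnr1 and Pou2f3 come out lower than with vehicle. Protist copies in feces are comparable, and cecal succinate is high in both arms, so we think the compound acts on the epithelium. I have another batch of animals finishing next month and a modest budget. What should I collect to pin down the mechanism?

Spend the money first on finding out whether your compound reduces the protists in the cecum. Neither of your controls excludes that. Fecal copies can be unchanged despite a cecal decline, and succinate can stay elevated despite a weaker tuft response. Cecal burden is the measurement that follows ileal tuft transcripts.

1. Take matched cecal contents, feces and distal ileal tissue from each animal, and include protist-free mice on drug and on vehicle. Do not rely on ileal contents, which give frequent qPCR failures and scattered values.
2. Extract roughly 150 mg per sample, with a round of bead-beating on either side of five minutes at 95°C.
3. Quantify Tritrichomonas ribosomal DNA against a dilution series of purified amplicon starting at 10⁷ copies. Calculate stock copies/µL as (ng/µL × 6.022 × 10¹⁴)/(660 × amplicon length in base pairs). Leave the answer in copies per gram, as DNA per organism varies with life stage.
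4. Graph both transcripts against cecal load, one point per mouse, and repeat with fecal load. My advice rests on limited co-infection evidence in C57BL/6J mice, and these graphs will show whether it holds for your strain and drug.
5. Regress expression on cecal load, treatment and sex. This is your deciding analysis. If dosed mice simply sit lower on the vehicle line, depletion could explain the effect. If they sit beneath it at similar loads, an epithelial or metabolic mechanism deserves work.
6. Count DCLK1-positive cells over an entire distal gut roll and record intestinal length, analyzing males and females separately.
7. Give additional mice 100 mM succinate in their water for four weeks, with or without drug. Normal hyperplasia argues against a complete block, although so strong a stimulus could override a partial one.

Until then, write that marker expression fell despite similar shedding, with reduced cecal burden the leading untested explanation. Bear in mind that genus-level qPCR cannot separate succinate-secreting cells from pseudocysts or nonsecreting species.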